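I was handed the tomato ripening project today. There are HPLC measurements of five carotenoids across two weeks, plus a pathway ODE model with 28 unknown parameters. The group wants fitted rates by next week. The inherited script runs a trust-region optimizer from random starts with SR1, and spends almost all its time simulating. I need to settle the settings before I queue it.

Most people would first solve each subproblem exactly, since the algebra costs nothing. But SR1 only estimates curvature, and exact steps probably follow its errors further, including unhelpful negative curvature. That usually means fewer successes per gradient.

I'll minimize the quadratic within the radius using only the gradient and Newton directions, swapping the latter for the lowest eigenvector when the matrix is indefinite.

Other labs' experience varies, so I'll run both from shared starts, checking total and per-gradient arrivals within two log-likelihood units of the best fit found.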